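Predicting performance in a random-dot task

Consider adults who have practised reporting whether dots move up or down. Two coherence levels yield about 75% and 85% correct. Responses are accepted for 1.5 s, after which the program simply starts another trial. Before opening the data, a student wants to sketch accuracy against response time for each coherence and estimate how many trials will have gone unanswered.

The sketch should show two curves that peak early, descend gradually and meet near 50% at 1.5 s. The easier condition has further to fall. Unanswered trials should be scarce, typically under one in a hundred.

The reason is that a window can change behaviour without being enforced by punishment. Observers learn its length and appear to relax their standard of evidence as it runs out, until a response is little better than a coin toss. A diffusion model with fixed bounds misses this and flattens above chance. Raising its drift variability enough to approach chance produces too many omissions.

To test the sketch, count omissions and fit each observer's single-trial accuracy with two joined logistic segments, the first flat or rising. Read the fit at the deadline itself, because the last bin includes earlier responses. Laboratories have not all obtained this pattern, so check that the response time tail is smooth and that simulated fixed-bound data do not yield the same endpoint.

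Do not carry the prediction over to windows that are unfamiliar, shorter than a second, often missed or far longer than natural response times.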